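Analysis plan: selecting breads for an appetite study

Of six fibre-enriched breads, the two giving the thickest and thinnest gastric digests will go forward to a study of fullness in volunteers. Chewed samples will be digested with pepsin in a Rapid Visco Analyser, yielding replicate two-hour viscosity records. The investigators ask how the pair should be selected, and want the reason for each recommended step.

Mixing will be verified before any bread is ranked, because the paddle drags chewed cereal around the standard smooth cup and leaves it poorly mixed. That reason rests on passing reports. The cause, the foods most affected and the effect on readings are all unestablished, so we cannot assume that errors would cancel between breads.

A pilot of each bread will be stopped early and examined for a mass riding on the paddle. If any shows one, three plastic baffles (1 × 1 × 50 mm) will be attached vertically at even spacing, leaving about 1 mm to the standard paddle. This arrangement is chosen because it is known to mix breads. Once mixing is confirmed, that cup will serve for all six, with 25 ml at about 12.5% solids, pH 3, 120 rpm and 37 °C. The modified geometry makes the values comparative.

Transient spikes will not enter the ranking. Fragments catching at the baffles are a possible but unproven explanation for them.

The breads with the highest and lowest mean final baseline viscosity will go forward.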